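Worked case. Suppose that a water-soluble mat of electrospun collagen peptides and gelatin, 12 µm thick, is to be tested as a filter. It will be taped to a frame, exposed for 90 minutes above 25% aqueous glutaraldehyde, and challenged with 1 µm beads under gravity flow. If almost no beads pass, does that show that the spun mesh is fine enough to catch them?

It matters that the filter meets moisture before it has been made moisture-proof. Soft strands that touch can merge, closing the spaces between them. Gelatin can do so in this humid vapor, framed or not, and the blend is suspect too. Retention might then be credited to a mesh that had become a film.

A sounder test starts with about 175 µm of polyvinylpyrrolidone (PVP) fibers, with the protein spun on top and both exposed together. The PVP collapses, apparently by absorbing water, yet plain gelatin above it retains its form and diameter. Clamp the stack dry, dissolve the backing by immersion, and rinse well before adding beads. For this untried blend, run an unbacked control and measure about 100 fibers before and after exposure. Credit the mesh only if electron microscopy shows separate, unthickened fibers.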